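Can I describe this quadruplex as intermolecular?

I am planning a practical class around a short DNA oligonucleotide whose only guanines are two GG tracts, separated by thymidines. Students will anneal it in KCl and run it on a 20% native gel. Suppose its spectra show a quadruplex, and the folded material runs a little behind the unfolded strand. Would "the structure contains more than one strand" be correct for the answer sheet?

Yes, that answer is correct, and you can justify it by counting guanines. A tetrad takes four, so the smallest stack, with two tetrads, takes eight. Your oligonucleotide supplies four. Any quadruplex it builds must therefore contain at least two strands, wherever the band ends up.

There is a setting in which the same gel picture misleads. Some DNAs with four GG tracts and thymidine loops fold as single strands in dilute solution, yet migrate slightly behind unfolded DNA on cold potassium gels, level with multimers. For those, you would need further evidence, such as whether imino NMR signals survive in D2O. That ambiguity requires a strand with enough guanines to fold alone. Yours has only half the number, so there is no monomeric quadruplex to exclude and no reason to book a spectrometer.

Keep your wording, which rightly leaves the exact strand count open. Run the class as planned, and give full marks to students who call the structure intermolecular and support it with the guanine count.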